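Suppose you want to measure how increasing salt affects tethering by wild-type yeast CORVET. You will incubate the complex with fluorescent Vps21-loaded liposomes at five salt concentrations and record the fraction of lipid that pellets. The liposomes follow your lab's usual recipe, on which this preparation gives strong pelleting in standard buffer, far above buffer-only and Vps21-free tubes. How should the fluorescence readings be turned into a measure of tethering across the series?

Begin with what the spin does. Clustered liposomes sediment more readily than single ones, so the pelleted fraction is P = 1 − S/T, where S is supernatant fluorescence and T is total fluorescence.

Some liposomes sediment unaided, giving a buffer-only value, B. CORVET may also bring some down without its Rab, giving a Vps21-free value, V. Only signal above both counts, so a conservative measure of Rab-dependent tethering is D = P − max(B, V).

Now, D depends on the membrane as well as the protein. On a low-PI3P recipe borrowed from HOPS, D can sit near zero even with active CORVET, and a salt series would have nothing to reduce. That situation calls for 10 mol% PI3P in the full dilinoleoyl vacuole-mimicking background.

Here, however, P already lies far above B and V in standard buffer. Your membranes evidently support CORVET, so reformulating them is unnecessary. Keep your usual lipids, measure P, B and V in replicate at every salt concentration, and plot D against salt.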